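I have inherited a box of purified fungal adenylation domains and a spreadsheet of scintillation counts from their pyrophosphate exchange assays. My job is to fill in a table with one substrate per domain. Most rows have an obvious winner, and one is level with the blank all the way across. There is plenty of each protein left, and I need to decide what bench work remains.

These counts arise when a domain makes an aminoacyl adenylate and then runs backwards with radioactive pyrophosphate, producing labelled ATP that sticks to charcoal. So my empty row tells me only that the round trip was undetectable. The outward step might be fine. I don't know how likely that is, but an overnight test is cheaper than recloning.

I'll leave the clear rows alone and give the quiet protein every substrate again, with Mg-ATP and 150 mM hydroxylamine to intercept any adenylate. After 16 hours at 30 °C and pH 8, acidic iron(III) should reveal the trapped product at 540 nm. I need a tube without amino acid, plus blanks without enzyme for every substrate. Any substrate that is itself a hydroxamate will colour regardless, so I'll check it by MS.

For confirmation I need the phosphopantetheinylated carrier attached, and I expect it to gain the amino acid's mass less water. I'll hold substrate and ATP to about twice the protein concentration so that stacked residues don't disguise that gain. I'll question the folding or panel only if both screens are blank.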